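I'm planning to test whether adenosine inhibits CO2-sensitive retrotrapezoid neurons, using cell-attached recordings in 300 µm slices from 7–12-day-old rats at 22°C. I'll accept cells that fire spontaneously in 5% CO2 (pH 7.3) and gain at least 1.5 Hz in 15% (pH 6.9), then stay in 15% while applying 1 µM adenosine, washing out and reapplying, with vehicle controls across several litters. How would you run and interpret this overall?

This method relies on tissue that stays oxygenated in a slice and neurons that fire steadily and retain their CO2 response. Thin neonatal rat brainstem slices at room temperature are the standard material for it, and cell-attached recording preserves the intracellular signalling that adenosine needs.

Could the acidity itself create the response? Adenosine's relevant pKa is about 3.5, so its charge barely changes between pH 7.3 and 6.9, and A1 receptor signalling does not require acidosis. High CO2 may alter the size of the effect, or release endogenous adenosine that partly masks it, but is unlikely to invent it. Because CO2 stays constant, drug and baseline are compared under the same conditions. Slow adaptation to 15% CO2 could mimic inhibition, but would not reverse on washout and return on reapplication.

I would run it as planned, waiting for a stable plateau and comparing firing in adenosine with the average of baseline and washout. I expect reversible, repeatable slowing that is absent with vehicle, which would show that adenosine inhibits these neurons during hypercapnia. DPCPX would test for A1 involvement, and synaptic blockers would help establish whether the action is direct. You need an application in 5% CO2 only if you want to extend the claim to resting activity.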